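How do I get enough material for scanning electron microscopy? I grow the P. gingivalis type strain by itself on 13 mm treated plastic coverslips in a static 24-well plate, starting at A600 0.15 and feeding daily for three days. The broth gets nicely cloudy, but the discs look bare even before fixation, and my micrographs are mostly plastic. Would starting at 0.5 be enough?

Best answer: Go down to 0.01 first. With this organism alone on plastic, a bigger inoculum can give you less biofilm, and your cloudy broth suggests you already have plenty of unattached cells. Divide 0.01 by your washed stock's A600 and multiply by the volume you want. For a stock at 0.5, that means 0.2 mL made up to 10 mL. Keep feeding daily, since a light seeding tolerates it. The evidence is only one lab's experience, so include your old density and compare blank-corrected crystal violet on rinsed discs before booking the microscope.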